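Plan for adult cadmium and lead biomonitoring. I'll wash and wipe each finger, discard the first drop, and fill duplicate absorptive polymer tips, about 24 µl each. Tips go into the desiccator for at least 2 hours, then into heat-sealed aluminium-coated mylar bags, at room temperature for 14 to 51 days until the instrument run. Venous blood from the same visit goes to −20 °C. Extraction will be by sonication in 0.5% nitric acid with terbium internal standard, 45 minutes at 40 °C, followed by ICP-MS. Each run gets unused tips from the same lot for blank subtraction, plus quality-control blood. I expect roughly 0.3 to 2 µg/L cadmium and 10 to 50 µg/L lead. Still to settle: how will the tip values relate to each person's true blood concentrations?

I'm counting cadmium and lead ions in the extract, whatever their source. A 24 µl tip holds about 7 to 48 pg of cadmium and 240 to 1,200 pg of lead, so what would I see if the blood contained neither?

I'd see metal from the tip, acid and skin. Same-lot blanks remove the average material background, leaving its variation. A few picograms would matter for my lowest cadmium values, but lead would need tens to hundreds. Washing, wiping and discarding the first drop should make skin contamination occasional, often showing as discordant duplicates. Molybdenum oxide can mimic cadmium, but with blood molybdenum around 1 µg/L and low oxide formation, it should contribute little.

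Could signal be hidden? Neither metal is volatile, so 51 days dry and sealed won't remove it. Aged blood may extract less readily, and terbium cannot correct for metal left in the tip. However, warm acid with sonication releases both metals from proteins well, so I expect small losses, which quality-control blood dried on tips would reveal. Both metals sit mainly in red cells, but fixed-volume tips sample whole blood, and capillary and venous haematocrits usually differ only slightly.

I therefore expect blank-corrected tip values to track true concentrations close to one to one, with no meaningful storage drift. My rough estimate is agreement within 10 to 20% for lead and higher cadmium values, with more relative scatter near 0.3 µg/L cadmium and an occasional high lead result. The paired venous samples will quantify any small offset.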